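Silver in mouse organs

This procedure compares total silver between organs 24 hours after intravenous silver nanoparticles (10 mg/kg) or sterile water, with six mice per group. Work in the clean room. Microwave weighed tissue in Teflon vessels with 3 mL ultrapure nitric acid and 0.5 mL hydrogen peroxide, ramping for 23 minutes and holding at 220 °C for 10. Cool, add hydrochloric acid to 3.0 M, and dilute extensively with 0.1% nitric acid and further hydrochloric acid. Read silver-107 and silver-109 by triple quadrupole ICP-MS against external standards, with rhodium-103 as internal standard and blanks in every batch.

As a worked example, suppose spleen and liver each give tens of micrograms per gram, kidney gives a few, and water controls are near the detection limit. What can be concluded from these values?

Comparing organs requires that silver be recovered and measured similarly from each. The main chemical concern is that tissue chloride could precipitate silver chloride in a nitric acid digest, giving low readings. Here, adding hydrochloric acid to 3.0 M converts it into soluble chloride complexes, and further acid keeps the trace amounts dissolved during dilution. Losses large enough to create a roughly tenfold difference between organs are therefore implausible. Extensive dilution and the rhodium standard limit matrix effects, agreement between the two isotopes checks for interference, and the low controls exclude appreciable background silver.

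The amounts are also reasonable. A 25 g mouse receives 250 µg, so tens of micrograms per gram in a liver weighing roughly 1.3 g accounts for a substantial share of the dose. The spleen weighs only about 0.1 g, so at a similar concentration it holds roughly a tenth as much. Digestion destroys the particles, and the values describe total silver, whatever form it had in the tissue.

Report each organ's mean and spread across the six mice, multiplying by organ mass where total burden is wanted. At 24 hours, silver from the injection is roughly ten times as concentrated in spleen and liver as in kidney, with the liver holding the largest amount of the three. This is the distribution expected when resident macrophages clear particles from the blood.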